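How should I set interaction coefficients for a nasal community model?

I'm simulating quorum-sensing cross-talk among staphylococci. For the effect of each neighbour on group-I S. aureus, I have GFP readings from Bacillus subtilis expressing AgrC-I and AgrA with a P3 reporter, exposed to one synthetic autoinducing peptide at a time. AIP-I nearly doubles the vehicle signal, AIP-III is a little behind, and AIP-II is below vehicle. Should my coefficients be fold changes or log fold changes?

**Best answer**

Both would give your AIP-III interaction the wrong sign. AIP-III inhibits agr in group-I S. aureus, although by itself it can drive a B. subtilis reporter about two-thirds of the way from vehicle to the cognate signal. Your simulation would predict cooperation where there is interference. The magnitudes are also unsafe, because basal AgrA activity in this host can limit full activation to roughly a doubling.

Start by rescaling blank-corrected fluorescence per OD600 as (peptide − vehicle)/(AIP-I − vehicle). Keep values below zero, and treat positive ones as unresolved. Then hold AIP-I constant and add a dilution series of each neighbour's peptide. One that stimulates alone but suppresses the mixture is a partial agonist in your reporter and a candidate negative interaction.

Take the final signs and strengths from dose–response curves in an S. aureus reporter. Putting the whole agr operon into B. subtilis will not replace this, since AIP-III can fail to inhibit there too. Wherever native measurements are missing, run the model with both signs and report which predictions change.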